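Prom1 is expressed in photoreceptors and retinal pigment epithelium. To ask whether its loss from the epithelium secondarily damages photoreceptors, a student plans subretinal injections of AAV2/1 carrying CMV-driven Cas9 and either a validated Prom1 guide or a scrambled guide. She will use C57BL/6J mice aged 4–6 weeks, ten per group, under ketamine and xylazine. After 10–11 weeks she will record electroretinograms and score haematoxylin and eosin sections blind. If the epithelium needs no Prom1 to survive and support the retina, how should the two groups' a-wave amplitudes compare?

The a-wave comes from photoreceptors, so I need to ask whether anything here could harm them more with the Prom1 guide than with the scrambled one. I'll start with the virus, because the subretinal bleb bathes both cell types and CMV is not specific to the epithelium. Photoreceptors need Prom1 to build their discs, so editing them would cause direct damage. However, the serotype 1 capsid with CMV expresses predominantly in the pigment epithelium after subretinal injection in mice of this age. To lower a full-field a-wave beyond ordinary injection variability, I'd roughly estimate that a fifth of all rods would need to lose both alleles. Occasional photoreceptor transduction within the bleb should fall well short of that.

Then I consider what else the injected materials do. The needle and vehicle detach the retina, the capsid can provoke inflammation, and prolonged CMV-driven Cas9 expression can stress the epithelium. These could lower amplitudes, but at matched doses both groups share them, and the bleb will have reattached long before recording. Only the Prom1 guide cuts DNA, but cutting at one locus in largely nondividing cells is unlikely to kill enough epithelium to matter.

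The remaining handling is also shared. Ketamine and xylazine can cool the mouse and promote corneal drying and transient lens clouding, which warming and lubrication control. C57BL/6J lacks the rd8 mutation found in 6N, and fixation and staining come after the recording, so they cannot affect it.

If the epithelium does not need Prom1, I expect the two groups to have essentially the same a-wave amplitudes at 10–11 weeks, with similar outer nuclear layers on the sections. Both may sit somewhat below uninjected eyes because of the procedure, but I would not expect a deficit specific to the Prom1 guide.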